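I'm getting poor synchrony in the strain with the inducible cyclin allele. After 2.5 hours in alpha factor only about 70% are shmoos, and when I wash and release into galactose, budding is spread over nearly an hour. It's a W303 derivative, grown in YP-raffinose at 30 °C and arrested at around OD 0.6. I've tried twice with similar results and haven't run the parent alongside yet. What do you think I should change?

I'd first arrest at OD 0.2 and add a second dose of alpha factor. The spread in budding probably follows from incomplete arrest, so fix that before changing the release. There are three likely contributors:

- The pheromone may be running out. Standard W303 is BAR1 and degrades it quickly at OD 0.6. Wash into fresh medium, add 5 to 10 µg/ml, and add half as much again each hour. A bar1 deletion needs only about 50 to 100 ng/ml.
- The cyclin may be leaking in raffinose, which does not repress GAL promoters as glucose does. G1 and S phase cyclins in particular can override arrest. Try arresting in glucose, accepting slower induction. If the promoter is the weakened GALL, single-copy, full-length GAL1 is likely to be tighter in raffinose, though much stronger once induced. An estradiol-inducible promoter is another option, but may leak more.
- Cells cycle more slowly in raffinose, so they may need three hours or slightly longer.

Run the parent alongside and score both every 30 minutes. If only your strain keeps making small buds, suspect the cyclin, and confirm by arresting in glucose. If both fail, look to dose, timing or the peptide stock. Sonicate briefly and aim for over 95% unbudded cells, which is a better criterion than shmoo shape.

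For release, filter and wash with plenty of warm medium, then add about 50 µg/ml pronase. If your design allows, add galactose 30 minutes before release so that induction lag doesn't add to the spread.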